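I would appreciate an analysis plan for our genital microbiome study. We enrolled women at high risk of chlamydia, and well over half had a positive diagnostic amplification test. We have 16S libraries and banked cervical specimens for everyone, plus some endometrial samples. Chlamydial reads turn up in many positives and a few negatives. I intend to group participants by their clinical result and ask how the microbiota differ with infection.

A quick comparison on those labels would probably count infected women as controls. Although the diagnostic needs fewer organisms than sequencing does, its swab can miss a sparse infection or one at another site. In a cohort like yours, negatives with reads may mostly be real cases.

First, confirm that your database can assign Chlamydia trachomatis, and search every library. Compare the fraction of negatives carrying reads with p(1−Se)/[p(1−Se)+(1−p)Sp], where p, Se and Sp are prevalence, clinical sensitivity and specificity. Try several sensitivities. At two-thirds prevalence and 95% sensitivity, expect nearly a tenth of negatives to be infected.

Next comes the decisive step. Make separate extractions from these women's banked specimens, including endometrium where available, and run replicate pathogen-specific qPCR. Because the evidence behind this plan is limited, add blanks and women with neither reads nor a positive test. Comparable amplification in those would undercut your confirmations.

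Finally, count confirmed women as infected and rerun the comparison with the original labels as a check. Leave all diagnostic positives in place, since sequencing misses many infections.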